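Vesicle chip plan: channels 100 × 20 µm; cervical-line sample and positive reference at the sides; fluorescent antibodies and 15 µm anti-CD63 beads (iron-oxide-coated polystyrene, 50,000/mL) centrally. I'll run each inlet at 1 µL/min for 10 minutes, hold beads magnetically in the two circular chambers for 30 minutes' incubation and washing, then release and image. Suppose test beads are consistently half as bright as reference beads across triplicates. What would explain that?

Let's start with what the camera sees, which is light from each bead. That includes antibody on captured vesicles, antibody stuck directly to the surface, and the bead's own fluorescence, all partly absorbed by the iron oxide. Both chambers get the same beads and antibodies, so absorption and background should be shared and cannot readily create a twofold difference.

But what would we see if the sample had no target at all? We would see that background, since polystyrene beads can fluoresce appreciably, especially under blue excitation. If a blank were 0.1 of the reference, our corrected ratio would be about 0.44. If it were 0.5, our sample would have no detectable signal. The latter requires a weak reference only twice the blank, which is less likely for a good positive, but the plan does not measure it.

Could flow be stripping beads from the magnet? We get roughly 8 mm/s in a 100 × 20 µm channel at 1 µL/min, but the liquid slows considerably in a wider chamber. More importantly, losing some of our roughly 500 beads would lower the count without dimming those that completed incubation. To halve the average, many underexposed beads would have to reach the imaging area from the test side alone, in every run. We would expect mixed bright and dim populations, and a symmetrical layout gives little reason for that bias.

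So our likeliest explanation is that the test beads really hold less labelled target, because the cervical sample supplies fewer CD63-positive vesicles, less marker per vesicle, or both. Premature bead loss is a poor explanation. Before calling the sample positive or quoting half the reference level, we should run vesicle-free and isotype controls and subtract the background. Matching particle input and adding a general vesicle stain would then help separate vesicle number from marker content.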